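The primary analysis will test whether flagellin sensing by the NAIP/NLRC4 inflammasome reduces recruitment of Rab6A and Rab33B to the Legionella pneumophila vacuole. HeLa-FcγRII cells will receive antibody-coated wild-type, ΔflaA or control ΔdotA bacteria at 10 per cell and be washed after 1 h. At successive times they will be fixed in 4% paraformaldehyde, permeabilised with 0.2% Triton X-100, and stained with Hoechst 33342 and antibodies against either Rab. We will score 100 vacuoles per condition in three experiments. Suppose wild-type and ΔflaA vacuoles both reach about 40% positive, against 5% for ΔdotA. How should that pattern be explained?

This pattern will be read as Dot/Icm-dependent Rab recruitment that does not require flagellin. It will say nothing about whether NAIP/NLRC4 reduces recruitment, because HeLa cells lack a functional NAIP/NLRC4 inflammasome. Adding FcγRII permits uptake but does not supply the sensor, so wild-type and ΔflaA should match whether or not the hypothesis is true.

Could the recruitment itself be an artefact of an unnatural host? That is unlikely, since Legionella exploits trafficking machinery conserved from amoebae to humans, and 40% against 5% in the same cells shows that recruitment requires bacterial secretion. The cell line matters here because of the missing sensor.

The primary analysis will therefore move to C57BL/6 bone marrow macrophages, comparing wild-type and ΔflaA bacteria in normal and Nlrc4-deficient cells. We will sample early and measure cell death, since pyroptosis removes responding cells from the count. Reduced recruitment only when both flagellin and NLRC4 are present would support the hypothesis.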